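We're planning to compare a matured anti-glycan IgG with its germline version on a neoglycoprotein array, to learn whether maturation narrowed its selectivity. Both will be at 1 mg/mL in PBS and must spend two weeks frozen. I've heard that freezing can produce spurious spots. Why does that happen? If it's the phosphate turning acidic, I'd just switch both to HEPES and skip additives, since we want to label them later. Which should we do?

The cause has not been established. Aggregation and partial unfolding are possibilities, as is acidification from freezing phosphate or from dry ice. What is known is that IgG frozen in plain PBS gains selective-looking signals, that further cycles strengthen them, and that analytical size exclusion can miss the change. HEPES might help, but trehalose is known to reduce the signals, so choose trehalose. Unlike albumin, it also suits your labeling.

1. Purify both antibodies by preparative size exclusion, measure them and hold back an unfrozen sample of each.
2. Combine antibody and 1 M trehalose at four to one by volume, giving 0.2 M sugar and 0.8 mg/mL IgG. Keep aliquots at −80 °C and thaw each only once.
3. Compare unfrozen, plain-frozen and trehalose-frozen portions on the array, together with a protein-specific IgG. Test both versions, since extra spots on the germline antibody could pass for broad recognition. Pay particular attention to dinitrophenylated albumin and the α2-8, α2-4-linked Kdo trisaccharide.

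Credit maturation only with those differences that also appear between the two unfrozen samples at equal concentration.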